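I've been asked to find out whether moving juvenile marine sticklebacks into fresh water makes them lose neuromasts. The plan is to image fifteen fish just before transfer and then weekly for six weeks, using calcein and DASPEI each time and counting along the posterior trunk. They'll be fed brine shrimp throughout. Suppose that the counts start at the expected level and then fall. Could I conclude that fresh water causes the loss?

My "before" and "after" would differ in how often the animal had been stained, as well as in treatment. Whenever detection might suffer from its own repetition, something that has vanished may simply have gone unlabelled. A normal baseline only vouches for the first attempt.

DASPEI is reported to become unreliable when used repeatedly on a stickleback. The reason is unknown, and other labs have had mixed results, but it could produce my whole decline. Each plate's original neuromast normally drops out of view too. So no, I couldn't blame fresh water.

I'll keep half of a larger batch in seawater. In both salinities, one cohort will get weekly calcein alone, which is safe to repeat for this long. Neuromast counts will come from separate fish, each given calcein and, a day or two later, its only DASPEI bath, 0.025% for 15 minutes. I'll compare salinities at equal plate counts. I'll also restain a few seawater fish on the full schedule, to see whether they fall below stage-matched siblings stained once.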